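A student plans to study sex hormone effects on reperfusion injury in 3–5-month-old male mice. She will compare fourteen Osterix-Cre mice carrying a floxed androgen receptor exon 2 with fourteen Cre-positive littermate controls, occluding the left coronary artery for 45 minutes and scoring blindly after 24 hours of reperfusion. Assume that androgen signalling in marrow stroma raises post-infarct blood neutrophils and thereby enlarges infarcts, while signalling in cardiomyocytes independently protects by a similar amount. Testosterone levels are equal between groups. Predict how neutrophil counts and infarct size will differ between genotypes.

Let's draw two arrows from the androgen receptor. One runs through marrow stroma to more neutrophils and larger infarcts, and the other runs through cardiomyocytes to protection. Removing androgen everywhere would cut both, and the infarct effects would roughly cancel. Osterix-Cre, however, acts in the osteoblast lineage and, through developmental expression, in much of the marrow stroma. With testosterone equal, we should be cutting only the first arrow.

Now suppose we got a misleading answer despite clean controls. Cre-positive littermates cover the transgene's own effects on bone and growth, and blinding covers scoring, but neither tells us where the receptor was deleted. Could it also be lost in the heart? To cancel the marrow benefit, we would need to lose nearly all the cardiomyocyte protection, which implies recombination in a large share of those cells. The receptor is X-linked, so one event per cell suffices in males, but Cre still has to be expressed there. This driver has some activity outside bone, yet cardiomyocytes are not a recognised major target. Scattered deletion would barely trim the benefit, and it would push towards larger infarcts, so it could not manufacture protection.

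The spleen could mislead us differently, because it also supplies myeloid cells after infarction. We would need substantial deletion in splenic cells that control their release. Osterix-Cre largely spares blood lineages, and marrow is the main neutrophil reserve, so this is unlikely too. A PCR for the deleted allele in bone, heart and spleen would document the specificity cheaply.

We therefore predict that the knockouts will have lower post-infarct blood neutrophil counts and smaller infarcts, relative to the area at risk, than their Cre-positive littermates at 24 hours. Cardiomyocyte protection remains in both groups, so it does not offset the benefit of losing stromal signalling.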